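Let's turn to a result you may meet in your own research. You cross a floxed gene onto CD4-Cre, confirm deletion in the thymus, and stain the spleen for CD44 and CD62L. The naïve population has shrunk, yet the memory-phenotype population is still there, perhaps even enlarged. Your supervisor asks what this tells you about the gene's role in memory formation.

Here is how a mouse can produce that plot. Cre deletes in more than ninety-nine percent of thymocytes, leaving a few intact. If deletion makes cells dwindle, the intact ones have room to multiply, and multiplying in that space makes them CD44-high. Eventually, nearly a whole subset of your "knockout" may carry the gene.

So what do you do? You genotype the cells you want to talk about. Sort the naïve gate and both CD44-high gates, with and without CD62L. Do it for CD4 and CD8, in young and old animals, and run PCR for the floxed and deleted alleles. If you get both bands, quantify by qPCR and correct your mutant counts. Please don't skip young mice with ordinary CD44 profiles, because replacement may already have happened. We don't know how common this is across genes, so test your own line.

If the gene is still there, tell your supervisor that mutants couldn't persist or compete, and that this population reveals nothing about their becoming memory cells. If it's gone, consider altered differentiation or homeostatic expansion of the mutants themselves.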